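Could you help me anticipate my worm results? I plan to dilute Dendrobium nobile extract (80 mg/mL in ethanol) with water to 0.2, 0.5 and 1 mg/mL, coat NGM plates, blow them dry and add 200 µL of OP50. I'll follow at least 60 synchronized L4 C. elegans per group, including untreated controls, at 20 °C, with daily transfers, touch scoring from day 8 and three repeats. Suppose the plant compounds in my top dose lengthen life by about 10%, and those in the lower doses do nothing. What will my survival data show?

The first thing I would weigh is the ethanol, because your untreated controls lack it and it can affect worm lifespan. Your coating solutions contain 0.25%, about 0.63% and 1.25% ethanol, so solvent rises with dose. However, the worms won't live at those concentrations. If you spread roughly 200 µL over 10 mL of agar, the top dose gives only about 0.025% even with no evaporation, and blowing the plates dry lowers that further. Ethanol would need to shift lifespan by a day or two to mimic or hide your effect, which is unlikely at such a residue in fed adults. Matching it across groups is an easy refinement, but it doesn't change my prediction.

The other question is whether 10% will be visible. Assuming a control mean of roughly 18 to 20 days and a standard deviation of about four days, you are looking for a two-day gain. With 60 worms per group, the standard error of the difference is roughly 0.7 days, or a little more after losses to crawling off and internal hatching. That gives you roughly a 60 to 75% chance of reaching significance in one run, before correcting for multiple doses, and a very good chance across all three. Starting touch scoring on day 8 costs little, since few worms die of age before then and daily transfers will reveal early losses.

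You should therefore see the 1 mg/mL curve shifted to the right by about two days, with mean survival around 20 to 22 days, while the 0.2 and 0.5 mg/mL curves overlap the controls within noise. The top dose will probably lead in all three repeats, although one may miss significance on its own. A log-rank test stratified by repeat should show the extension clearly.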